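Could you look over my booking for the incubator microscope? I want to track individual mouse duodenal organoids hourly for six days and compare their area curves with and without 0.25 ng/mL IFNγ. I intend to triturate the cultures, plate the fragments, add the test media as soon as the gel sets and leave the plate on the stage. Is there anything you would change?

Yes, start filming in cytokine-free medium. Freshly torn fragments can fail to establish at this dose, so your curves would mix injury-dependent loss with growth, and vehicle tracks could not separate them. Wait at least 90 minutes, equally for all wells. Conveniently, you can select established organoids at 24 hours, dose them and normalize each area to that frame. Refresh on day 3 and remove IFNγ on day 5, because five days of exposure can reduce stem cells. Evidence for these timings is limited, so pilot both dosing times against vehicle.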